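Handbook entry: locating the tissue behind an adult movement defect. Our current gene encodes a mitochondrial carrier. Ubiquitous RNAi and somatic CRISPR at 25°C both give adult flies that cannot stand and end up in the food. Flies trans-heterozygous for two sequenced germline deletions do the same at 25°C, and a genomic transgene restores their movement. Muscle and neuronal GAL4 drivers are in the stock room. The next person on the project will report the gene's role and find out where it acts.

Report the gene as required for movement and proceed to tissue mapping. Agreement between RNAi and somatic CRISPR can mislead when a generic sickness has never been checked in nulls. Here the nulls share the defect and are rescued, so the requirement is established.

1. Cross the hairpin to each driver at 25°C, because that matches the confirmed conditions.
2. Include driver-only and hairpin-only controls, since either insertion could affect movement.
3. Invert vials before eclosion, so that weak adults remain countable.
4. Compare climbing across genotypes to identify the candidate tissue.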